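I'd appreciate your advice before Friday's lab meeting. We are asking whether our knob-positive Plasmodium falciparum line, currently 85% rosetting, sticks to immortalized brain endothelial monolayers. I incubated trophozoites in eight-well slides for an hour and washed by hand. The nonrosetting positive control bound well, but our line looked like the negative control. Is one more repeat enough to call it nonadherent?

Calling it nonadherent now could mistake lack of contact for inability to bind. Rosettes probably mask the infected cells, a problem your positive control never faces. Avoid purifying the trophozoites, as they will stick to one another.

Make your repeat an overnight coculture begun before rosettes form. Put 500 µL of synchronized, unpurified rings on each established monolayer, using 5% parasitemia and 1% hematocrit in heparin-free endothelial medium. Keep them at 37°C in 5% CO₂ until smears show pigmented trophozoites.

Replace the hand wash too, since it can pull off weak binders. With the chambers off, prop the slide face down in warm, bicarbonate-free RPMI, pH 7.2, for 30 minutes. Follow with 2% glutaraldehyde for an hour, then Giemsa. Report infected cells per mm² from at least ten fields picked in advance.

This has not worked in every lab, so test both starting stages, including both controls, under that same wash. Immunostain bound cells for the rosetting PfEMP1 variant, and describe any positive result as static adhesion only.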